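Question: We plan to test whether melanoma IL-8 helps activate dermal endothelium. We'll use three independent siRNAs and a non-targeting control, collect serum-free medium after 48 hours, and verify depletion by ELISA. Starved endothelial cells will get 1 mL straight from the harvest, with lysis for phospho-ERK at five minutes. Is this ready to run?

Best answer: Most people would ask about off-target silencing, but your three siRNAs address that. My concern is the single, possibly overwhelming dose. A response near its ceiling barely registers a loss of input. Channel physiologists meet this when chemically modifying a pore: a large cut in active reagent hardly slows the reaction, probably because a slow protein movement sets the pace.

Your leftover IL-8 and other secreted factors might likewise keep ERK fully active, making IL-8 seem irrelevant.

Neat glioblastoma medium can hide a good knockdown, probably through saturation. For melanoma that is only a suspicion, so titrate first. Try control medium neat and at 1:5, 1:20, 1:50 and 1:100, continuing until the signal falls. Then compare all media at one dilution just below the plateau. Glioblastoma work on brain endothelium starts near 1:20, but let your own curve decide.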